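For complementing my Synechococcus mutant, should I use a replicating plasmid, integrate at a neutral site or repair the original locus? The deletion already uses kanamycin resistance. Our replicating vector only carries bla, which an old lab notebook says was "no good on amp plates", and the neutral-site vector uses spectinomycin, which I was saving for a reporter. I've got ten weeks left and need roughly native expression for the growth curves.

Integrate at the neutral site, using spectinomycin and the gene's own promoter (about 300 to 500 bp upstream, or the operon's promoter). That gives roughly native dosage and lets you run growth curves without antibiotics. The reporter can go into a second neutral site with chloramphenicol or gentamicin resistance.

Allow two weeks for cloning, two for colonies and two for restreaking and PCR confirmation of segregation, leaving four for curves. Transform empty vector into the mutant and wild type in parallel.

Repairing the locus is better if the promoter is unclear, but won't exclude polar effects. The plasmid is my last choice because copy number can distort expression. Its bla may be fine, though: E. coli doses can overwhelm it in Synechococcus, so titrate carbenicillin from 0.5 to 10 µg/ml if needed.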